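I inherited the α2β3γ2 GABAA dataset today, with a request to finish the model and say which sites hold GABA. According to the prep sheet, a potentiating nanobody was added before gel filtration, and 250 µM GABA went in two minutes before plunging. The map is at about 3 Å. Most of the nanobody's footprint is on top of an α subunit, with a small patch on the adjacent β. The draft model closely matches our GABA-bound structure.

My first impulse is to place two GABAs, but the prep sheet stops me. The potentiator was bound long before any agonist, so it could have pushed an empty pocket shut. The backbone match can't settle this, since a closed pocket looks much the same either way.

Which pocket would it be? That small β patch matters most, because β carries loop C on its far face. A tilt could close it without the nanobody going near it. I therefore expect GABA at the other β, and possibly none at this one.

I'll refine in C1, contour on the ligand at the untouched β, and inspect the suspect site without changing the level. Its side chains must be comparably resolved before I trust an absence. Even then I'll write "no detectable GABA", since low occupancy could hide.

Support for this mechanism is limited, so I'll request matched GABA-first grids. Recovery of the ligand would point to blocked entry. A vacancy in both would send me to competition, negative cooperativity or local map quality.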